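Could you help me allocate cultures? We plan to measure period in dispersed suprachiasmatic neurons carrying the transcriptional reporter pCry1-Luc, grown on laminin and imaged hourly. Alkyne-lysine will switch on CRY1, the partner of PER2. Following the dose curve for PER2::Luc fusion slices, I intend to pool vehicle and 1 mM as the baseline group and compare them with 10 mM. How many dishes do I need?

Before counting dishes, notice that your pooling relies on a labelled protein behaving like an unlabelled one. An attachment can favour or hinder particular contacts, changing the apparent strength of whatever you do next. In single-molecule work, a dye and a mild mutation together can abolish one way for two proteins to dock, although it survives well with the mutation alone.

Your curve likewise describes two alterations together, extra CRY1 and luciferase on PER2. If 1 mM is active without the fusion, pooling will lengthen your baseline, shrink the high-dose effect and bury a real response.

In slices it is active: pCry1-Luc gains nearly an hour at 1 mM, where PER2::Luc hardly moves, and up to double the lengthening at higher doses. The fusion is only a suspected cause, and dispersed cells need their own check, so pilot both lines with one virus batch. Keep 1 mM as a separate group. For two comparisons with vehicle at 80% power, each group needs about 19 × (SD/effect)² + 1 independent cultures. A discounted effect of 0.6 h and an SD of 0.5 h give 15. Update both inputs from the pilot, and provisionally add a quarter more at 10 mM for rhythms that fade.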